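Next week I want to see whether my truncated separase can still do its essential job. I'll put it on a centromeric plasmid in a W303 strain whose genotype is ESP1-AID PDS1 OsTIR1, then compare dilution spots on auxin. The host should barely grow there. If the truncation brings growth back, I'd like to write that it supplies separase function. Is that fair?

I'll spot the truncation beside full-length ESP1 and empty vector, with and without auxin, and read it as ordinary complementation. Rescue can mislead when the degron is on securin, because those cells, in W303 at 25°C, have too much separase activity, and an allele that helps them is probably weaker. My tag is on separase itself, and securin is intact. Auxin removes the very enzyme my plasmid is meant to replace. If growth returns, I'll record that the truncation provides enough function to support it.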